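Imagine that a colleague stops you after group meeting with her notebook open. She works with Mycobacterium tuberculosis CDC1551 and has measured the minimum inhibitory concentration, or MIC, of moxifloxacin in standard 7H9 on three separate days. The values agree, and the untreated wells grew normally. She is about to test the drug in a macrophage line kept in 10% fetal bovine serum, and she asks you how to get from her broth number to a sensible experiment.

Bracket the MIC she already has with a generous range of concentrations, say from one quarter of it to sixteen times it, in twofold steps. That number is a sound starting point.

Some of you hesitated at the strain, so let us recall why it sometimes causes trouble. CDC1551 has a broken MetH, one of two methionine synthases that recycle folate. Vitamin B12 turns off the other one, MetE. Broth lacks that vitamin, but host cells appear to offer it, and then folate is thought to become locked in its methylated form. If you are also blocking folate synthesis with a sulfonamide, the drug becomes dramatically stronger. For such a drug, you would measure MICs without B12, with it, and with it plus methionine, beside a strain whose MetH works.

But what is in her wells? Moxifloxacin acts on DNA gyrase. It does not restrict the folate supply, so the interaction we were worried about is missing. Direct evidence that MetH loss leaves other drug classes unaffected comes from other bacteria, but she has no particular reason to add those plates, and her colony counts will show how the drug really performs in cells.

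So she follows the routine. First, she checks that uninfected macrophages tolerate her highest drug and solvent concentrations. Second, she infects replicate wells under the laboratory's established containment protocol and washes away extracellular bacteria. Third, she lyses one set and plates it for the starting count. Fourth, she adds the dilution series to the remaining wells, keeping some with solvent alone and leaving the serum as it is. Fifth, at 72 hours, she washes, lyses and plates them all.

Finally, she compares log colony counts. A count below the untreated control shows inhibition, and one below the starting count shows killing. She reports both for this strain and cell line.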